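Variants under a primer's 5' end can confuse melting genotypes

In SNP genotyping by high-resolution melting of small amplicons, a heterozygote that is also heterozygous beneath a primer can give a distorted curve. Even with the variant at the 5' end, the genotype can be hard to call. Checking only the 3' end therefore risks an assay you cannot reliably score.

The likely explanation is that the primer anneals less well to the mismatched chromosome and under-amplifies its allele, pushing the curve toward the other allele's homozygote. That mechanism isn't established, and the variant might instead mark an extra copy of the locus.

Before ordering primers, align available sequences from your population and avoid known variants along the whole length of both. Keep spare markers. Screen about two dozen diverse individuals, inspecting normalised and derivative curves, and keep watching for rarer shapes afterwards. If an assay gives more than one heterozygote shape, withhold those calls and repeat the unusual samples beside three controls: a normal heterozygote and both homozygotes.

If the extra shape persists, replace the marker. This is workable under either explanation, although it isn't shown to lower error rates. For an essential marker, run the following check, which includes primer trimming as an unproven first repair.

Using outside primers, sequence about 500 bp centred on the SNP in the unusual sample and controls. If this confirms a heterozygote with a 5' variant, trim that position off the primer, keeping its 3' end. Run all four in triplicate with original and trimmed primers separately. If the heterozygotes match within replicate scatter only after trimming, and stay distinct from both homozygotes, that points to the mismatch, since an extra copy would still amplify. Validate that primer on your panel. Otherwise, genotype by sequencing.

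The problem is known in pummelo assays using LCGreen Plus on a LightScanner. How often 5' mismatches matter isn't established, nor is their effect with other primer lengths, annealing temperatures, longer amplicons or probes. Mismatches at the 3' end are expected to be worse. Complete loss of an allele isn't shown in these assays but would look homozygous, so confirm each retained assay by sequencing members of every curve group, including apparent homozygotes, with outside primers.

An odd curve that disappears on repeat needs no redesign. If an assay gives one clear heterozygote shape and agrees with sequencing in your population, score it normally, even with a nearby variant outside the amplicon and primer sites. If it repeatedly gives more than one shape, stop scoring it and switch to a spare marker, a validated new primer or sequencing.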